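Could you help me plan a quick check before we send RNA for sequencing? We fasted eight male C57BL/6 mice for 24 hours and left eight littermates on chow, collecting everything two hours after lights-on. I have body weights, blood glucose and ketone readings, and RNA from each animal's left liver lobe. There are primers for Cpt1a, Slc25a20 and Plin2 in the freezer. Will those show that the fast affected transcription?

Yes, use those primers and expect all three transcripts to increase. They become misleading when the RNA comes from mouse peripheral blood mononuclear cells. There, a 24-hour fast produces no clear gain in Cpt1a or Slc25a20 and a loss of Plin2, unlike the induction seen in human cells, so you would look for reduced Srebf1, Insig1 and Scd1 from SREBP-1 repression. Your RNA is from liver, where activation of PPARα by incoming fatty acids is a well-established fasting response.

Run the three targets alongside two reference genes that you have checked for stability in fasted liver, with both groups on each plate. For each mouse, take target Ct minus mean reference Ct as ΔCt. Subtract the fed group's average ΔCt from the fasted group's average to obtain ΔΔCt, and look for 2^(−ΔΔCt) above one.

Experience with fasting markers differs among labs, particularly in blood cells, so compare the outcome with your own animal records. You should see lower glucose, β-hydroxybutyrate around 1 mM and weight loss of roughly 13%. If physiology and expression agree, send the RNA.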